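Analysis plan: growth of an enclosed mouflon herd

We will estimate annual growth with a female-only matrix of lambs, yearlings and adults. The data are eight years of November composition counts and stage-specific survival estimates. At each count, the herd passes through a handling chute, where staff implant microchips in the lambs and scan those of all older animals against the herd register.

Yearling sheep of either sex resemble ewes, so counts classified by sight often inflate the ewe total. That would call for pooling yearlings into the denominator and counting yearling females twice in the model. Here, chips implanted in lambs establish every age, so no correction is needed.

We will calculate R as lambs per adult ewe. The top row will be [0, 0.5 × R × SY, 0.5 × R × SA], where SY and SA are yearling and adult survival and R comes from the following November. The dominant eigenvalue will estimate growth.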